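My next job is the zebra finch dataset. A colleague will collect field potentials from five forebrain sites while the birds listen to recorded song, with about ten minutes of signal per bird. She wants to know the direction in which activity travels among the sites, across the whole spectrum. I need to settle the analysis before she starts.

A site might respond to the size of its input regardless of sign, so I can't assume linearity. That makes partial directed coherence (PDC) risky alone. With two quadratic links leaving one driver, it gives a simulated five-channel network many spurious connections, and phase shuffling doesn't screen them out.

I'll lead with partial mutual information on mixed embedding (PMIME), which stays nearly correct there. I need nearest-neighbour estimates and a lag limit of 5 samples, raised for slower pathways. Every nonzero score counts. Then I'll compare it with PDC, using 100 phase-shuffled surrogates and p < 0.05.

Since labs disagree about the effect, I'll check it for finches with roughly 100 simulations matching her channels, duration and spectra, both with the quadratic pair and without. If PDC invents links, I'll see whether standardising and iterative amplitude-adjusted surrogates remove them while sparing true linear ones.

If both methods fail, or coupling is nonlinear and band-limited, I'll mark the wiring unresolved. Otherwise I'll report PMIME, keeping PDC for linear links if it passes.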